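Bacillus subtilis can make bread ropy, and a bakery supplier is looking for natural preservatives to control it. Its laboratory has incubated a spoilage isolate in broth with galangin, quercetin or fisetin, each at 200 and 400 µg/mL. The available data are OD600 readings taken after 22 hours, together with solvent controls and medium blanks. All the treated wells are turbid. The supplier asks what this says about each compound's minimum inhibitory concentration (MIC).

Begin with what the instrument sees. At concentration c, the reading combines the medium, any absorbance or scattering from the compound, and the bacteria. A cell-free blank at the same concentration measures the first two. With solvent held constant, relative growth is therefore:

g(c) = (test − compound blank)/(solvent control − medium blank).

Percent inhibition is 100 × [1 − g(c)], and the MIC is the smallest c at which growth is reproducibly absent.

Now suppose that proper blanks confirm full growth at 200 and 400. To deduce growth at 32, we need an extra premise, namely that g never rises as c rises. For some flavonols against Staphylococcus aureus, that premise can fail: g falls to about zero, then climbs again at two to four times the MIC. The cause is unsettled, the evidence is sparse, and laboratories differ. Whether it fails for this Bacillus must be measured.

Without the premise, each well speaks only for its own concentration. The data then support only "no inhibition at 200 or 400 µg/mL after 22 hours; MIC not determined." The procedure follows from this.

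1. Activity may lie low for one compound and high for another, so test each across about 8–512 µg/mL. A dip may cover a single dilution, so use twofold steps and evaluate g in every well. This step matters most.
2. Averages and forced sigmoid fits flatten dips, so use neither. Advance a compound if any g is about 0.5 or less.
3. The MIC is a minimum, so confirm it over 2–512 µg/mL, continuing downward if the lowest well is inhibited. State any higher concentrations that permit growth.
4. A dispensing error can imitate a dip, and an endpoint can miss a delay, so repeat reversing series with hourly OD600 readings for 24 hours.

The statement "MIC > 512 µg/mL" follows only when the entire series grows.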